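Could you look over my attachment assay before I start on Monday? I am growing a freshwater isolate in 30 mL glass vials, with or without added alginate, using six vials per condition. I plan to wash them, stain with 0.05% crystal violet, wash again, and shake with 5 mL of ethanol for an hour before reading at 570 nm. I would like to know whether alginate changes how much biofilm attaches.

Add one step before you discard anything: elute the same vials again with acetic acid. Ethanol can leave crystal violet behind, and an additive that alters the biofilm may alter the share left. A real increase could then vanish, however precise your readings. Whether alginate does this is something your own vials must show.

After the ethanol reading, drain them and note any color against a white background. Put 5 mL of 10% (v/v) acetic acid into all of them, even colorless ones, making sure it reaches the whole ring. After one hour, read at 570 nm against acetic acid. If stain remains, repeat throughout until readings approach the blank.

Include uninoculated vials with and without alginate as blanks, and prepare standards in both solvents. For each fraction, calculate dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope.

Report the fractions separately, then compare totals with a confidence interval. Ethanol alone will do in future only if its share of the total is nearly complete or equal between conditions.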